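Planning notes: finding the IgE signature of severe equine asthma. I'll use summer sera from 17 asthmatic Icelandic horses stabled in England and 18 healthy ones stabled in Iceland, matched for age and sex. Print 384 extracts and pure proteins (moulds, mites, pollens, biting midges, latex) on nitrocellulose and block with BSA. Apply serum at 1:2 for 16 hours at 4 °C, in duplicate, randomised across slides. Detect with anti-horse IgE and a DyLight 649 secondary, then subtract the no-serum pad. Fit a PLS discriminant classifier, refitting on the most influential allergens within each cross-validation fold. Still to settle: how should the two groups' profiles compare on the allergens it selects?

The obvious expectation is higher IgE to stable moulds and mites in the asthmatics, giving an asthma signature. But every case lives in England and every control in Iceland, so exposure differs along with disease. Pollens and forage differ, and Iceland has historically lacked the Culicoides midges that commonly sensitise exported Icelandic horses. Summer sera could therefore separate strongly on midge and pollen IgE even if no horse had asthma. Cross-validation cannot expose this, because every fold shares the confounding. The profiles will probably differ, with midge IgE higher in England, but even mould differences cannot be assigned to asthma. I need healthy controls from the same English yards before claiming a signature.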